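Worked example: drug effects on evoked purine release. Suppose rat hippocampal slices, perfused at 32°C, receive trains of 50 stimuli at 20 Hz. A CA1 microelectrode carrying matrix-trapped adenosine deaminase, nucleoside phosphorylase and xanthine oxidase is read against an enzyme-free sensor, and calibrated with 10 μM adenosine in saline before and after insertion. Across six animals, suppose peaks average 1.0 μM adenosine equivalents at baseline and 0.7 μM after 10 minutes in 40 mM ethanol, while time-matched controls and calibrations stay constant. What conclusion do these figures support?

Let's start with what we are measuring. The enzymes convert adenosine to inosine, then hypoxanthine, and finally generate the peroxide that the electrode detects. Any of those purines arriving from the tissue contributes, so our 1.0 μM is a combined signal.

Could ethanol be acting on the sensor? We calibrated in saline, so a reversible loss of sensitivity would escape us, and subtracting the enzyme-free sensor would only remove direct electrochemical interference. However, we would need a 30% loss to explain the result. At 40 mM, ethanol is only about 0.2% by volume, far below the levels at which it usually disrupts enzymes, and it does not resemble their substrates. Adding ethanol to an adenosine standard would confirm this, but an artefact that large is unlikely.

Could the slices or sensors simply be running down? Our steady time-matched controls and unchanged calibrations argue against both.

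We can therefore conclude that 40 mM ethanol reduces the peak evoked extracellular purine signal in CA1 by about 30%, or 0.3 μM adenosine equivalents. Reduced activity-dependent purine release is the likeliest reading, although these peaks alone do not identify which purine fell, or separate a direct effect on release from weaker excitation or faster clearance.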